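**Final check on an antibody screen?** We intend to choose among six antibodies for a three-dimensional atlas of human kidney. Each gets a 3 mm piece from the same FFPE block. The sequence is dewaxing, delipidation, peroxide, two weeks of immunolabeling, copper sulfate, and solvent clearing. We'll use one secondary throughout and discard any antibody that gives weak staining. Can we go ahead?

**Best answer:** Look at what stands between staining and scoring. When a background-reducing treatment is applied to finished staining, the score reflects both how well the probe bound and how much of its light survived. Treating every sample alike doesn't rescue a pass-or-fail test, since all of them may be pushed toward failure.

In your screen, that treatment is copper. Thin sections usually lose only a little signal to it, but cleared blocks can lose labeling along with autofluorescence. The bound fluorophores are probably the target, though this is unproven. You could reject perfectly usable antibodies, and washing can't be relied on to bring their signal back.

Do the copper step before the antibodies go in. Once the peroxide is washed out, give all pieces three hours in the dark in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5. Wash twice for an hour in PBS, then overnight. There's no need to repeat it later, because the background stays low for weeks.

Experience varies among labs, so validate this with one trusted antibody before screening. Image pretreated and untreated pieces, and their no-primary controls, at the same settings. At surface and centre alike, look for lower background with undiminished background-subtracted staining.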